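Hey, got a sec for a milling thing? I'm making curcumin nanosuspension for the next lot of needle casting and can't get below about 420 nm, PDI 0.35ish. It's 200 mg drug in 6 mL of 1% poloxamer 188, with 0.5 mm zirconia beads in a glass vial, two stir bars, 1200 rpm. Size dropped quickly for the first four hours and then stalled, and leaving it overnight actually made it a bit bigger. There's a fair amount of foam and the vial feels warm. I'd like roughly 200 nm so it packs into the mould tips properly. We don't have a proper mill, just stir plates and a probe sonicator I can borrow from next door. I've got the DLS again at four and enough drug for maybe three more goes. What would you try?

I'd change the stabiliser and keep it cool. Stalling and then growing suggests aggregation or ripening, and warm poloxamer 188 may not be protecting the new surface.

Before four, probe sonicate an aliquot on ice for a minute or two in pulses. If the size drops, you have aggregates and the stabiliser is the priority. If it doesn't, move smaller beads up to your first go.

- First, try 1% PVA (low molecular weight) plus 1% PVP K30, which also suits needle casting. Use a cool water bath, about 800 to 1000 rpm, and a bead bed roughly equal to the liquid volume, with little headspace to limit foam.
- Second, switch to 0.1 to 0.2 mm beads if you can borrow some, as more contacts usually give a finer product.
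- Save the third for repeating the winner, or try 1% TPGS if neither works.

Sample at 2, 4, 6 and 24 hours and stop at the plateau. Wrap the vial in foil, and dilute for DLS in filtered, curcumin saturated water so the fines don't dissolve. Let any bubbles clear before reading.

If you land at 250 to 300 nm with a PDI under 0.25, try casting anyway. That is still far smaller than a mould tip, and clumps matter more for packing than the last 50 nm.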